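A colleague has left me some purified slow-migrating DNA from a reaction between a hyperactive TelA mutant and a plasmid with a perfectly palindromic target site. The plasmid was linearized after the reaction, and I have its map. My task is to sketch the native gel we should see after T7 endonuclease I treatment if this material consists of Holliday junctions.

I will draw the main bands at a and b, the distances from the site's centre to the two DNA ends. Even mild digestion splits these junctions mostly into individual arms, apparently cutting every strand. The textbook products, a + b, 2a and 2b, therefore get only faint lines, and breaking the central symmetry would not dependably restore them.

The evidence is narrow and the cause unproven, so I will also try less nuclease. Before trusting arm bands, I need them absent from both untreated junction and digested unreacted linear substrate.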